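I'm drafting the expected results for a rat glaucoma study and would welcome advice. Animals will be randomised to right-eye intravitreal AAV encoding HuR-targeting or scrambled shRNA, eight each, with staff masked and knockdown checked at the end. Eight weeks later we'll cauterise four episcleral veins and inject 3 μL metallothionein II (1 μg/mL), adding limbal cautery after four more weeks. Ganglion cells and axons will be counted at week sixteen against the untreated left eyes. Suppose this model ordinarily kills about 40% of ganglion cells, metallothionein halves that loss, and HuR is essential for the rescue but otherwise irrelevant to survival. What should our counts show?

On your assumptions, scrambled shRNA leaves metallothionein's protection intact, while effective HuR knockdown removes it without killing cells itself. Manual cautery does produce variable pressures, but randomisation and masking give it no reason to be harsher in one group. It should add scatter around the expected means, and routine tonometry will document the balance.

Expect ganglion cell counts of about 80% of the left eye with scrambled shRNA and about 60% with HuR shRNA, with axon counts broadly following. That gap of roughly 20 percentage points, somewhat smaller if knockdown is incomplete, represents the HuR-silenced eyes returning to the model's usual unprotected loss.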